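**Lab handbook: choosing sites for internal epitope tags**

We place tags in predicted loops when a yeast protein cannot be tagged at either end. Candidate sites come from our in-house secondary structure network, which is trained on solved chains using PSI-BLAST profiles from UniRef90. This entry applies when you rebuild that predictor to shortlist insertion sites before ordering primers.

A rushed shortlist based on third-round profiles may mistake more helix or strand residues for loops.

1. Save profiles from rounds 1 and 2, because later rounds add distant relatives that probably obscure local structure.
2. Train and predict with both raw 20-column log-odds blocks plus the one-hot sequence. Stacking may add a point or two of accuracy, and skipping the sigmoid keeps strong scores distinct.
3. Before choosing sites, compare this input with single rounds on held-out structures, since experience differs between labs.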